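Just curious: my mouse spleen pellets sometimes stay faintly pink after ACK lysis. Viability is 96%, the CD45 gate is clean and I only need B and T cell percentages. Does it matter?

No, it doesn't matter. A faint pink tint just means a few red cells survived, and it takes very few to colour a pellet. They are CD45 negative, so your gate already excludes them, and with 96% viability your prep is in good shape.

Carry on as you are, and report B and T cells as a percentage of live CD45+ singlets so that leftover red cells never enter the denominator. I wouldn't add a second lysis, since it can cost you lymphocytes without improving the result.

If a pellet is ever properly red, or red cells start swamping acquisition, loosen it fully before adding the ACK and use about 2 to 3 ml per spleen for two to three minutes at room temperature.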